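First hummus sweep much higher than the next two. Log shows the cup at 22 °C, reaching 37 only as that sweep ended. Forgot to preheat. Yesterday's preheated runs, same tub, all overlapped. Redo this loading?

Yes, redo it. The first sweep ran while the hummus was still warming, which very likely explains the high reading.

1. Clean the cup and ball, then preheat until the cup holds steady at 37 °C.
2. Stir the tub, load fresh hummus, cover it and wait as long as yesterday, or about five minutes, since the sample lags behind the sensor.
3. Run the same three sweeps, which should overlap again.

If you're short of sample or time, keep sweeps two and three provided they match yesterday's, and note why you excluded the first. Adding a wait-for-temperature step to the method will stop it happening again.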